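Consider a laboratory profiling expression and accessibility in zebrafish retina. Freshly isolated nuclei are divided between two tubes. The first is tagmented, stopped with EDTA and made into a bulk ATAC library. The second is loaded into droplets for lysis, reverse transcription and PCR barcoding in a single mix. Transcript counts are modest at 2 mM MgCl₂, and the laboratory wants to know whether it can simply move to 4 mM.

The nuclei entering these droplets have never met Tn5. Extra magnesium becomes a concern when tagmented nuclei are encapsulated, because carried-over transposase and adapters appear to generate off-peak ATAC reads. That workflow calls for decoy DNA and an adapter-blocking oligonucleotide. Here the accessibility library is made in another tube, so neither additive has anything to suppress.

Proceed with an ordinary titration. Run 2 and 4 mM MgCl₂ on the same preparation, holding nucleotides constant because they bind magnesium. Compare RNA UMIs per nucleus at equal sequencing depth, and adopt the better condition.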